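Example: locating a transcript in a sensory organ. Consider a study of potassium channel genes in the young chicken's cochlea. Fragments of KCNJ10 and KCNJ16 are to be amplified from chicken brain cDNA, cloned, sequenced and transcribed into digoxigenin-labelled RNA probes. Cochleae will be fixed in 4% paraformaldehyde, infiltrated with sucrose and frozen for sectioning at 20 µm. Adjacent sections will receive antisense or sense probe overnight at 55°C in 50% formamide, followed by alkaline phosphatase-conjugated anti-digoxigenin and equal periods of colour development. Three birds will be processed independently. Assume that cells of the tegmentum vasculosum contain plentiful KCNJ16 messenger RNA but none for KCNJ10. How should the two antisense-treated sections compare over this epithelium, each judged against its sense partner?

Let's follow the message from cell to coloured deposit. Paraformaldehyde fixes it in place, and sucrose and freezing preserve the tissue. Some RNA will be lost or masked, but a plentiful transcript should leave ample target in a 20 µm section.

Next we add probe. Could it simply fail, making an expressed gene look silent? The fragments come from the same species and are sequenced, so we know their identity and orientation, and brain-derived sequence should match the cochlear message. Labelling or penetration would have to fail badly to erase an abundant target, which is unlikely with this standard preparation. A dead KCNJ10 probe would matter if we were trying to prove absence, and a brain section would check that, but here absence is given.

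Where else could the probe go? The KCNJ10 antisense might pair with the abundant KCNJ16 message. That requires long, closely matched stretches, however, and these genes are too divergent for appreciable pairing at 55°C in 50% formamide followed by normal washes.

Finally, bound antibody turns substrate into precipitate. This folded, vascular epithelium could trap reagents or contribute its own phosphatase activity. Hot formamide should greatly reduce that activity, and any remainder will appear in the equally developed sense sections too. It would have to be very dark to hide a plentiful transcript.

We should therefore see clear cytoplasmic staining over the tegmentum vasculosum with KCNJ16 antisense, well above its sense partner. The KCNJ10 antisense section should look like its sense partner over this epithelium, blank or with similar faint background.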